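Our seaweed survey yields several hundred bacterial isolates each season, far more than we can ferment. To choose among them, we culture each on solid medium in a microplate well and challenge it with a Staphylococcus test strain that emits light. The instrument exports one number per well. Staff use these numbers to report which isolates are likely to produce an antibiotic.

Above all, deliver the test strain in broth. When it is set in agar, cells at the wall can escape a poorly diffusing antibiotic and keep glowing. Uninhibited light runs 1,000 to 100,000 times background, so a thin surviving rim conceals a hit. Accept that broth may give about tenfold less light.

1. Grow isolates on 100 µL of agar in black plates, humidified at 30°C, allowing seven days for slow producers. Prepare triplicates, plus a reporter-free replica for retrieving hits.
2. Dilute overnight reporter 1:100 in LB and grow at 37°C to OD600 0.4, so that it starts in active growth.
3. Adjust to 5 × 10^7 CFU/mL, dilute 1:100 into nutrient broth, and add 100 µL per well for a consistent inoculum.
4. Include reporter-only wells, reporter-free blanks, known nonproducers and a known hydrophobic-antibiotic producer. Support for this method is narrow, so verify that it classifies these correctly.
5. Incubate humidified at 30°C. Read at 24 hours and, for slower producers, at 48.
6. Call hits only at or below blank mean + 4 × blank SD. Nonproducers dim or brighten the reporter unpredictably, and a looser limit mainly adds false positives.
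7. Calculate Z′ = 1 − 3(reporter SD + blank SD)/(reporter mean − blank mean). A value above 0.5 shows good separation between light and dark controls.
8. Image a plate to expose any rims, and flag borderline hits whose replicates disagree.
9. Serially dilute the reporter to find its density at the threshold, since a dark well may still hold many living cells.
10. Confirm hits by inhibition zones. Test extracts in broth when zones are absent, to help separate poor diffusion from competition. Check for acidification, because about pH 3 can mimic production.
11. Report only yes or no. The screen cannot rank potency and overlooks weak producers.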